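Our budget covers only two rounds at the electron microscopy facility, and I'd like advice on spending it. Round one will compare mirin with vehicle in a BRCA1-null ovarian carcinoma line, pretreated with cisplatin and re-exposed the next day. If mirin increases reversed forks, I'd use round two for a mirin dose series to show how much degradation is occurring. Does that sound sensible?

Run DNA fibers with and without mirin, on exactly your microscopy schedule, before paying for round two. After cisplatin pretreatment, these cells keep their tracts intact without mirin, and the drug restores reversed forks regardless. A dose series could therefore look convincing without measuring degradation.

Give 20 μM IdU for 20 minutes, followed by 200 μM CldU with the second cisplatin exposure for 1 hour. Measure IdU tracts on at least 150–200 two-color fibers per sample, including an untreated reference.

Get more from round one by scoring single-stranded gaps on daughter arms, omitting the junction. Expect mirin to reduce the gapped fraction by over half.

If tracts shorten and mirin prevents it, you can accept degradation. If they are intact, the better bet for your remaining money is BRCA-proficient cells treated the same way, with and without mirin, plus a control lacking pretreatment. Seeing low reversal rise there would show that mirin adds reversed forks even when they are already protected, though high, steady reversal would resolve nothing. With intact tracts, drop the dose series, book that comparison, and describe any round-one rescue simply as mirin-sensitive.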